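Anyone transfecting cells would naturally assume that premixed plasmids are expressed together. With three or more, many cells show only part of the set, for unknown reasons. An experiment sized by counting one marker therefore has fewer usable cells than intended.

Sorting by reporter has a similar hazard. Early after a mouse heart attack, most fibroblasts containing an activation protein haven't yet lit its reporter, probably owing to a delay. They are collected as negatives and dilute the comparison. Both methods overstate how many cells a construct has accounted for.

Exercise.

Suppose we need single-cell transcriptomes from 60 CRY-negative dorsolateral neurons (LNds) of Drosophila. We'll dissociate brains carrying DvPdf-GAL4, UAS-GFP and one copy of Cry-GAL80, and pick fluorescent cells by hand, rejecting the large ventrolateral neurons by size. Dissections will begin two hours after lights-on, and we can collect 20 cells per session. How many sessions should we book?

Solution. Three would do only if GAL80 extinguished every CRY-positive cell. As with the plasmid marker, fluorescence may count cells that don't qualify, and as in the heart, native protein doesn't prove that a construct is acting. We would run short of LNds and mix another cell type into their profile.

The size of the shortfall is particular to this pairing. One Cry-GAL80 copy removes the fifth small ventrolateral neuron (s-LNv) and the CRY-positive LNd. It spares four PDF-positive s-LNvs that also contain CRY, probably through insufficient repressor, and apparently about three CRY-negative LNds. With equal recovery, only three picks in seven qualify, so budget about 140 cells, or seven sessions, and set aside cells rich in Pdf transcripts. Alternatively, add Pdf-GAL80, which should bring the need nearer three sessions. Before booking, confirm the pattern in brains stained for PDF and CRY, beside siblings without GAL80.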